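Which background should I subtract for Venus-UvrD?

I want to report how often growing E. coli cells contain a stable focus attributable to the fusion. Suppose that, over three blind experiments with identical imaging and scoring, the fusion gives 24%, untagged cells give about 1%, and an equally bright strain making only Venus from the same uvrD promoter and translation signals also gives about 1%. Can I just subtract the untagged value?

Yes. Untagged cells mislead when the fluorophore produces spots by itself, as unfused Venus does in about 30% of growing E. coli when expressed from the recG or rep promoter. That result varies from lab to lab, so it needs a local check, and your third strain supplies exactly that. It matches the fusion in promoter, brightness, imaging and scoring, yet behaves like untagged cells. Either baseline therefore gives the same answer. Subtract the 1% and report an excess of about 23 percentage points, with its replicate variation.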